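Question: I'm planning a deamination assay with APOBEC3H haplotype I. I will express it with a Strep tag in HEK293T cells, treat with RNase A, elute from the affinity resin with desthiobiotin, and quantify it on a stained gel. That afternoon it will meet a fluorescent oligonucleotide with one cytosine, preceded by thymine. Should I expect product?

Best answer: You are testing an unstable enzyme after freeing it from a support, a step at which activity can sometimes vanish and leave a false negative. Haplotype I can suffer exactly that, though no one knows why. However, that observation belongs to the GST fusion from insect cells, eluted from glutathione resin. Yours is the Strep-tagged protein from human cells, which remains active after desthiobiotin elution.

So yes, expect product, and use the soluble protein as planned. Start with 100 nM substrate for two hours at 37°C and your normal controls, follow with uracil DNA glycosylase and alkali, and look for the shorter band on a denaturing gel.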